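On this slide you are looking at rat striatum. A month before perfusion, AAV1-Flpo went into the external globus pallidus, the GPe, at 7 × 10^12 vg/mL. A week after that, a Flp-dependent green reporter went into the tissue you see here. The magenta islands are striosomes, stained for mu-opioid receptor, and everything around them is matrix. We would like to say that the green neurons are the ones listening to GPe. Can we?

They might instead be talking to it, because AAV1 also moves backward along axons. Yet despite that enormous return pathway, listeners seem to predominate. Laboratories disagree, so test it in your own tissue by finding where the two routes predict different maps. Trace GPe terminals anterogradely, and they crowd into matrix. Put FluoroGold in GPe, and backfilled cells occupy both compartments evenly. Now count green cells in equal, neighboring areas of each compartment. An even split points to backward transport. A strong lean toward the terminal map argues that the virus mostly crossed synapses forward.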